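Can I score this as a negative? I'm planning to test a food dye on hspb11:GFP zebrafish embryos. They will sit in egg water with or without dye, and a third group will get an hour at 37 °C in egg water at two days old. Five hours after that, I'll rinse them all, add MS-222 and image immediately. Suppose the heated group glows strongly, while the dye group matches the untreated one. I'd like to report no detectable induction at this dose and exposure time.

Yes, that would be the correct reading.

There is a known way to get false negatives with this line, which is to have MS-222 (tricaine) in the water while the stimulus is acting. At the routine 643 μM, it blocks the response to an hour of mild heat. When present throughout exposure, it also blocks the response to chemicals that make muscle hyperactive. Had you planned to keep the embryos sedated in the dye, a dim result would be hard to interpret.

Your schedule brings in the anesthetic only after the final rinse, so the entire exposure takes place without it. Any GFP induced by then will still be there during the few minutes it takes to get a picture. A bright heated group would also confirm that the embryos can respond and that your microscope can see the response under the same brief anesthesia.

Use your normal MS-222 dose and the same acquisition settings for all three groups. If the results come out as you suppose, report the negative in the words you propose.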